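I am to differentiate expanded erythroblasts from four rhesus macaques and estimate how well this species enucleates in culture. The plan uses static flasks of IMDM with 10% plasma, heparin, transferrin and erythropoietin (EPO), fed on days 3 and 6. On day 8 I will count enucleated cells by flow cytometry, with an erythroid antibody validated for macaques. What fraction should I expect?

The obvious worry is that the antibody won't recognise monkey cells, but its validation covers that.

What gives me pause is that I want a property of a species from cells kept in just one environment. Anything that all the cultures share can hold them all back, and replication won't expose it. Four animals could agree beautifully because they face the same restriction.

My shared environment is mostly IMDM, whose nutrients and salts differ from those of blood. In primary human erythroblasts it gives about 20–30% enucleation on day 8, even with 10% plasma, whereas human plasma-like medium (HPLM) gives over 50% and more cells. That evidence comes from one laboratory, and the components responsible are unknown, so I can't carry the numbers over to macaques. I can only suspect that my figure will run low, and that I would blame the species for it.

The basal medium may itself limit differentiation, so I will test it. I'll split each animal's cells between IMDM and HPLM at equal density, with identical supplements and feeding. A third arm will try the recipe sufficient for human cells: HPLM with 2% serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. On day 8 I'll multiply viable count by enucleated fraction and divide by cells seeded. If IMDM is restrictive here too, the matched HPLM flasks should yield more, and I'll report each rate with its medium and day.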